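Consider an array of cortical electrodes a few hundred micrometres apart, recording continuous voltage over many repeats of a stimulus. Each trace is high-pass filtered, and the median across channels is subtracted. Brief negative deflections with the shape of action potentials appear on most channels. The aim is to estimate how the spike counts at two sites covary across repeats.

The standard approach thresholds each channel separately, which lets one shared background fluctuation be counted as a spike on several. Write the voltages as X = S + B, spikes plus background. The median removes only a global term, so B can remain correlated across 400 μm while detected waveforms appear ordinary.

Let two counts be N₁ + A and N₂ + A, where A counts shared artifacts independent of the neural counts. If counts are Poisson-like with total variance v, and artifacts form a fraction c, their covariance is cv + (1 − c)v·r_true. Hence r_observed ≈ c + (1 − c)r_true.

Suppressing A requires decorrelating B before thresholding. If B has covariance C = EΛEᵀ, then W = E(Λ + εI)^(−1/2)Eᵀ gives WCWᵀ ≈ I, with a small ε guarding against near-zero eigenvalues.

Because X also contains S, estimating C takes two passes. Whiten using the covariance of X, mark events exceeding 3σ, and estimate C from the unmarked samples of X. Apply the resulting W everywhere and threshold near −6σ.

Empirical support is limited, so check that rates hold and that coincidences within ±0.5 ms fall toward the partner's rate × 1 ms.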